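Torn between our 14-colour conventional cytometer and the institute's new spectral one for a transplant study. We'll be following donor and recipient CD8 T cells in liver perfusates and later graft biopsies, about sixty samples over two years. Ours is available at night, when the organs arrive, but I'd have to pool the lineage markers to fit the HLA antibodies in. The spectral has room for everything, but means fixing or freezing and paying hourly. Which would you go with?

I'd use your own cytometer and run the samples fresh. Your main measurement is donor versus recipient CD8s, which fourteen colours can handle, and small biopsies tolerate freezing poorly. Pooling lineage markers costs little as long as your CD8s don't carry them.

Put CD19 and the viability dye in one dump channel, leaving CD56 out because many liver CD8s express it. Give CD14 its own channel, since resident liver CD8s can acquire it from myeloid cells and dumping it could selectively remove donor cells. Add CD45, CD3, CD4, CD8 and both donor and recipient HLA. That leaves six channels for, say, CD69, CD103, CD45RA, either CCR7 or CXCR6, CD161 and Vα7.2. The last two identify MAIT cells, which are abundant in perfusate and could otherwise be counted as conventional resident cells.

Exclude myeloid cells by scatter and CD3, and keep CD14+ CD8s in your totals. Labs differ on how common they are, so check your first perfusates and biopsies against a fluorescence-minus-one control.

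Give the HLA antibodies bright fluorochromes with little spread between them, since the minority population may become very small. Get the typing early, stock antibodies to the common mismatches, and check for cross-reactivity on pretransplant recipient blood and donor spleen or blood. Mixtures of typed cells down to 0.1% will show your detection limit, though cell numbers will usually be the constraint in biopsies, so acquire the whole tube. Use Fc block and strict singlet gating. To keep two years of runs comparable, set voltages to bead targets and run a frozen reference sample regularly.

The spectral is the better choice if your main question needs twenty or more markers on the same biopsy cells, or if autofluorescence obscures them on yours. In that case, stain fresh at night, fix in 1 to 2% formaldehyde for about 20 minutes, wash, and acquire within a day, treating the reference controls identically. Compare fresh and fixed on three perfusates first, as some tandem dyes deteriorate.

Whichever you choose, keep perfusates and biopsies on the same instrument. Perfusates usually give plenty of cells, so freeze several spare vials and run a deeper spectral panel in a few batches once you know which patients are interesting.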